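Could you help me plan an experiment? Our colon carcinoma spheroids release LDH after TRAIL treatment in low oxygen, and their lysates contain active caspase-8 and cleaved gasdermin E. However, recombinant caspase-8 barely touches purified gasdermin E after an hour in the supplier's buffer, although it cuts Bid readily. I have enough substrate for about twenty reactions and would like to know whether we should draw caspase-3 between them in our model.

The usual next move is a dose and time series in the supplier's buffer. Hold off, because oxygen-starved cells can acidify, and good Bid cleavage does not show that this buffer suits gasdermin E. Caspase-8 cuts gasdermin E poorly under standard conditions but much better at pH 6.5, and it seems able to bypass caspase-3 in acidified cells. Support is limited and the mechanism is unknown, so check with twelve reactions.

1. Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Adjust portions to pH 7.4, 7.0 and 6.5 at 37 °C, and confirm that your protein stocks do not shift them.
2. Incubate 2 µM gasdermin E with and without 100 nM caspase-8 at each pH. Sample at 0, 30 and 120 minutes.
3. At pH 6.5, include one reaction with caspase inhibitor and one with D270A substrate. Neither should yield the fragment.
4. At both extremes, run caspase-8 on Bid and caspase-3 on gasdermin E to see whether any effect is particular to your pair.
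5. Measure the fraction cleaved, f, on one gel. Well below Km, kcat/Km is about −ln(1 − f)/(E × t), for active enzyme concentration E and time t. If cleavage is weak everywhere, try more enzyme or dimer-stabilizing salts.
6. Measure intracellular pH in treated spheroids and repeat the assay at that value.
7. Deplete caspase-8 and caspase-3 separately. Both cut at Asp270, so their fragments look identical.
8. Counter acidification with about 5 mM ammonium chloride, or impose it alongside TRAIL with about 20 mM lactic acid. Hydrochloric acid should mimic lactic acid, whereas sodium lactate should not.

Acidity can also promote upstream caspase activation, so only the purified reactions isolate the cleavage step. Whichever model you draw, state the pH behind it.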